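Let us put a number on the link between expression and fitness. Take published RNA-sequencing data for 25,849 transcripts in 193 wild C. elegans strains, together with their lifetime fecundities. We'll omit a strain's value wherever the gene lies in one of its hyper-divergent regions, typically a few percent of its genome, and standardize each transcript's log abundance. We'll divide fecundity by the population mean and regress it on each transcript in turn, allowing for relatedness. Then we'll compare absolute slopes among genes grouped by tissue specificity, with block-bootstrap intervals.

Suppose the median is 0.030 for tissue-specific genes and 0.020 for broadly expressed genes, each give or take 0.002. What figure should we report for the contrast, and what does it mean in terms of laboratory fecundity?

We can start with the units. Each slope is the fractional change in fecundity per standard deviation of log expression, so our medians are 3% and 2% of mean fecundity. Their difference is 0.010, with an uncertainty near 0.003 if the two errors are roughly independent.

Absolute slopes are positive even under pure noise, so we need to size that floor. If fecundity varies among strains by roughly 25%, a slope's standard error is about 0.25 divided by the square root of 193, or 0.018, and somewhat more with relatedness. Noise alone would then give a median absolute slope near 0.012. Standardizing makes this floor similar for both groups. Subtracting it in quadrature leaves roughly 0.027 and 0.016, so noise inflates both medians but barely changes their difference.

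Could omitting hyper-divergent values raise the floor selectively for tissue-specific genes? Losing 5% of strains increases the standard error by under 3%, and even losing 20% increases it by only 12%, which moves a median of 0.020 by about 0.001. To reach 0.030 this way, we would need the typical tissue-specific gene to lose roughly three quarters of its strains. Some genes in commonly divergent regions will lose many, but masking a few percent of each genome cannot plausibly do that to the group's median.

We should report a difference of 0.010, give or take about 0.003, or an observed ratio of about 1.5, taking the final interval from the bootstrap of the contrast itself. One standard deviation of expression is typically associated with an estimated 3% difference in laboratory fecundity, in either direction, for tissue-specific genes, against 2% for broadly expressed genes. With an illustrative mean brood of 250, that gap is two or three offspring. It describes stronger association, including effects through correlated traits, and does not measure what changing one gene would do.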